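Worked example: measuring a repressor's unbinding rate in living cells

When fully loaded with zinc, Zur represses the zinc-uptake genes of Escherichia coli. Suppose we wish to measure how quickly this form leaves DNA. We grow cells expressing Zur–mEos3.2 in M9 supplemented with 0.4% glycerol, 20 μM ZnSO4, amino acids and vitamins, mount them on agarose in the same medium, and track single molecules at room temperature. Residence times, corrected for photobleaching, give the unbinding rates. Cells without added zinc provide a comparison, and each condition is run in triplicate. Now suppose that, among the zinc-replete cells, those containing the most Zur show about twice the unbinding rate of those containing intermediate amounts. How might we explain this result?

Simple dissociation has a rate constant independent of protein concentration, so a doubling suggests facilitated dissociation. A bound Zur dimer briefly releases part of its contact with DNA, and an incoming dimer occupies the exposed site, preventing reattachment. More free Zur means more frequent displacement.

Might the cells with the most Zur instead lack enough zinc to load it, leaving a weakly binding subpopulation? That would require Zur to outstrip the zinc supply. At 20 μM, the medium holds about 10¹⁶ zinc ions per millilitre. Even 10⁹ cells with roughly a thousand Zur molecules each would need only a few times 10¹². Each cell also maintains roughly 10⁵ zinc atoms, continually replenished by uptake, and 20 μM is well above the level at which Zur shuts down the uptake genes.

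Zinc shortage is therefore an implausible explanation. The result points to facilitated dissociation of the zinc-loaded repressor, whose residence time is about halved in the cells richest in Zur.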